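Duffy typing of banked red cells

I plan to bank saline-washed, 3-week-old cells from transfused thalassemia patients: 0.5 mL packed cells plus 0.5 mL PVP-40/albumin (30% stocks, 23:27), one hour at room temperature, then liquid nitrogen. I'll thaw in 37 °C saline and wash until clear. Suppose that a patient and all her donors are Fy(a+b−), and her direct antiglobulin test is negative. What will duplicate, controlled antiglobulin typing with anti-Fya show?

The detail that stands out is that these cells come from a transfused patient, so the sample is a mixture of her own and donor cells. That often makes phenotyping unreliable. Here, however, she and all her donors are Fy(a+b−), so every population carries Fya and there is no antigen-negative population to give a mixed field. Her negative direct antiglobulin test also means that existing antibody coating will not cause a false positive.

Could the PVP or the freezing hide or destroy the antigen? The final mixture contains roughly 7% PVP and 8% albumin by total volume. PVP protects cells from the outside and associates only loosely with their surface, so washing until the supernatant is clear removes nearly all of it, along with the albumin and free haemoglobin. To cause a false negative, enough would have to remain to block most Fya sites from an antibody, which is implausible after those washes. Residual polymer would, if anything, tend to encourage aggregation.

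Fya lies on a membrane glycoprotein that is readily cleaved by proteases such as papain and ficin, but this procedure includes no enzyme treatment. Freezing and thawing will lyse some cells, which lowers the yield. The damaged fraction is washed away, and the intact survivors retain their antigens. Three weeks of ordinary refrigerated storage beforehand should also leave Fya readily detectable, and further deterioration is negligible in liquid nitrogen.

Both duplicates should therefore show clear agglutination with anti-Fya at the antiglobulin phase, at about the strength of the unfrozen cells or only slightly weaker. The Fy(a+) control should react, while the Fy(a−) control and the thawed cells tested without anti-Fya should be negative, with IgG-coated check cells validating those negatives. The banked cells will type correctly as Fy(a+).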